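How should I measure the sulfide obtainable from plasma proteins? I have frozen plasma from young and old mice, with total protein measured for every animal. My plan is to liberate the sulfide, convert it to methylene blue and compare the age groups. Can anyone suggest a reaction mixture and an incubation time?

Use just alkali, detergent and zinc. It is tempting to include ascorbate to reduce the bound sulfur, but the release needs no reductant. In NaOH at 80 °C, ascorbate actually suppresses much of the yield from albumin, for reasons that remain unknown.

Dilute the plasma so that 50 µL holds about 0.5 mg protein. Mix in 100 µL of 0.4 M trisodium phosphate (NaOH gives more scatter), 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate. Only then cap and shake at 95 °C for 45 minutes, since adding zinc afterwards costs roughly four fifths of the signal.

Spin at 8,000 g for 2.5 minutes and wash the pellet three times with PBS. Add 200 µL water and 50 µL of 70 mM N,N-dimethyl-p-phenylenediamine with 40 mM ferric chloride in 4 M HCl. After 30 minutes, read at 663 nm against blanks and sulfide standards treated alike.

Check recovery with an albumin spike, and call the result alkali-labile sulfur, because ordinary disulfides contribute too.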